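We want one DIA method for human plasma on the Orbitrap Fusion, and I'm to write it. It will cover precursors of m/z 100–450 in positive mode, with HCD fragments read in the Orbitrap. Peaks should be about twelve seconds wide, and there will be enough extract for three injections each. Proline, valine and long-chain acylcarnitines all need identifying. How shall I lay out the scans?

Listing the ions I need, I get 70 and 72 for the amino acids, and 341 and upwards for trimethylamine loss from palmitoylcarnitine and its longer relatives. That's a lot to ask of one window. Where I put the bottom of a range can determine how well the top is seen, whatever the software permits.

On a Q Exactive I'd enter 50 and move on. The Fusion's response can fade at around five times that entry, probably because it can't pass the entire range efficiently. Above 250 I could lose the acylcarnitines' neutral-loss ions and precursors, leaving mostly their shared 85 fragment, which says little about which one I have.

I'll set the main scans to start near 85, just under it so that the carnitine marker is safely included. The fivefold figure rests on little evidence and doesn't hold in every lab, so I'll try valine, octanoylcarnitine and palmitoylcarnitine at 50, 70, 85 and 100, with energy and filling locked. The lowest start that maintains the heavy ions' absolute intensities wins, and energy tuning comes after that. If it excludes 70 and 72, I'll spend a second injection on precursors below 250, scanning from 50, and confirm that arrangement on the standards.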